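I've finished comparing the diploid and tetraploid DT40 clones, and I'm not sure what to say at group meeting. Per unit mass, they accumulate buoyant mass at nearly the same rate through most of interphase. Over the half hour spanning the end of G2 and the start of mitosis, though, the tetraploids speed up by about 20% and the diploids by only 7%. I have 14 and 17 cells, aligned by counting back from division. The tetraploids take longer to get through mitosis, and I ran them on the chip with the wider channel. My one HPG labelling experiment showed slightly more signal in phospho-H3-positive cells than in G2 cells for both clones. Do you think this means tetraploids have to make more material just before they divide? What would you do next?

Not yet. I'd say that both clones speed up around mitotic entry, possibly more so in tetraploids, but that ploidy is confounded with timing and chip. Even a real difference wouldn't show that they make or need extra material. Cells swell in early mitosis, and accompanying solutes may add buoyant mass even while translation rises.

I'd work through it in this order:

1. Fix the alignment, which is the likeliest explanation. With a longer mitosis, counting back from division samples different stages in each clone. Shift the traces by each clone's measured mitotic duration for now, then align individual cells to entry using a fluorescent marker or the onset of swelling.
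2. Run both clones on the wider chip, interleaved over at least three days with the same beads. Noise, flow and sensitivity to cell position can differ between chips. Aim for about 25 cells each and show individual values with confidence intervals.
3. Repeat HPG three times with ten minute pulses, comparing the mitotic to G2 ratio between clones. Your current result fits a shared rise but doesn't establish a ploidy effect. Gate each clone separately, since tetraploid G1 overlaps diploid G2, and use OPP if methionine starvation disturbs entry.
4. If the gap remains, weigh both clones with and without 10 µM EIPA, aligning by the fluorescent marker. Check that it suppresses swelling in DT40 while sparing G2 growth and translation. A gap that then closes points to swelling.

If the difference survives, test a second independent tetraploid clone. Then ask whether partial translation inhibition in late G2 delays or disrupts division more in tetraploids, which would begin to address whether they need it.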